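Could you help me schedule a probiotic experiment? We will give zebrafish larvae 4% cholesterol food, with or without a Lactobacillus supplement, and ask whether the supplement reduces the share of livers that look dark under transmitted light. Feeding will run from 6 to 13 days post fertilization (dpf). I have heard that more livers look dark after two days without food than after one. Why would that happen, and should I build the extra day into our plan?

Yes, build it in. After a 48-hour fast, nearly every larva on this diet has a dark liver, while fasted siblings on control food stay clear. A day earlier, fed or fasted, around a quarter to a third of cholesterol-fed larvae have clear livers, and those would look just like larvae your probiotic had protected.

The diet causes liver lipid to accumulate, and the darkness probably comes from droplets scattering light. Fasting is the likeliest reason for the gain on the second day, but the larvae are also a day older, which could account for it. Whether that day adds any lipid has not been established. The schedule yields more dark livers whichever explanation is right.

1. Prepare food with 4% added cholesterol by weight, and make control food the same way without the addition.
2. If your stock is new to the assay, take one clutch through steps 4 to 7 on both diets. Expect almost uniformly dark livers with cholesterol and clear ones without. Otherwise, check food preparation and intake, and confirm lipid with Oil Red O before expanding.
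3. Divide siblings among four groups, giving each diet with and without probiotic, in replicate tanks.
4. Feed twice daily from 6 to 13 dpf.
5. Withhold all food from every group for 48 hours after the last meal. This is the step to protect when arranging the calendar.
6. At 15 dpf, image under transmitted light with exposure and white balance fixed.
7. Score coded images as dark or clear, and divide each liver's mean gray value by that of adjacent muscle.
8. Compare cholesterol-fed tanks with and without probiotic, using the control diets as baselines. Because the supplement changes the diet, stain a sample before interpreting clearer livers as less fatty.

Give the final meal at 13 dpf, and image at the same hour two days later.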